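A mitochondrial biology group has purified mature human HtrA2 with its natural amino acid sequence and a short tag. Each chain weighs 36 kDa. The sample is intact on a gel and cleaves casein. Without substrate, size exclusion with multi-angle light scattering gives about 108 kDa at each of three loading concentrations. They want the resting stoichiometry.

Divide the particle mass by the chain mass: 108/36 = 3. Scattering intensity scales with mass concentration times molar mass, so measuring concentration alongside it yields the particle's mass regardless of shape. Identical chains contribute equally, making the quotient a subunit count.

That count can misrepresent an HtrA when an inactive Ser→Ala variant stands in for the enzyme, since the substitution may change assembly. Here the measured protein has its natural sequence and is intact and active. Report a resting trimer over the concentrations tested.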